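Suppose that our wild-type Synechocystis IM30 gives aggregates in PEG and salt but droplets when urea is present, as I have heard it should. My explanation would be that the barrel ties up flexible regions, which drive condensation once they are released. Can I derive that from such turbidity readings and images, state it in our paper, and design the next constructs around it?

You can offer it as a possible explanation, but these data cannot establish it. Consider how each observation arises.

Turbidity comes from particles scattering light, whatever their shape, so only microscopy distinguishes the products. In 10% PEG 8000 and 100 mM NaCl, assembled IM30 yields irregular aggregates. With 3 M urea in the sample, the barrels largely come apart, the helical hairpin survives, and spheres appear. Urea could be acting in other ways, which is why you need assembly-defective IM30*. It gives droplets with no urea at all. It follows that disrupting assembly permits droplet formation.

Neither comparison identifies the responsible regions, however. Disassembly is accompanied by partial unfolding, and that could be what matters instead of the release of flexible segments.

Run the wild type with and without 3 M final urea, and IM30* without it, each at 32 µM in that PEG and salt with 20 mM HEPES, pH 7.6. Classify them by differential interference contrast after fifteen minutes. State that disassembly allows droplets, and design the constructs in IM30* to test your proposed mechanism.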